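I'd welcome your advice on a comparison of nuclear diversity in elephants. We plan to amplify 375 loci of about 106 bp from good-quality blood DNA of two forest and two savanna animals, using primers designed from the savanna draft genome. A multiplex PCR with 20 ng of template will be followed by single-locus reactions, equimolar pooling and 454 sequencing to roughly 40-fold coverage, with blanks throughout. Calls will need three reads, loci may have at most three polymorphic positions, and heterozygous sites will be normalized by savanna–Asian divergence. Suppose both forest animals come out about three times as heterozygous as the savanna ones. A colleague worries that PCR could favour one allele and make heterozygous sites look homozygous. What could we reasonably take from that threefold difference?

For allelic dropout to create a threefold difference between equally diverse animals, it would have to hide about two thirds of the savanna heterozygous sites while sparing the forest ones. Random dropout is very unlikely to do that. Twenty nanograms of good DNA contains roughly 3,000 copies of each allele, and at 40-fold coverage even an 80:20 imbalance will usually leave at least three reads of the weaker one. Systematic dropout can occur where a variant lies under a primer, but primers designed from the savanna genome should mismatch forest alleles more often. That would reduce the observed difference.

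The calling rules deserve a similar check. Recurrent 454 errors, particularly at homopolymers, could occasionally reach three reads, but a similar number of false calls in each animal would pull the ratio towards one. The limit of three polymorphic positions should remove few loci this short, and would tend to trim the more diverse group. Dividing by the same savanna–Asian divergence leaves the ratio unchanged.

Two animals per group is a small sample, but each carries two genome copies, and hundreds of scattered loci sample many largely independent ancestries. Across about 40 kb, an illustrative heterozygosity of one per thousand would give roughly 40 sites per savanna animal against 120 per forest animal, well beyond counting noise. Recent inbreeding would have to be extreme in both savanna animals to produce that gap, although four individuals cannot represent every regional population.

The difference can reasonably be taken as real: the sampled forest elephants have roughly three times the nuclear diversity of the savanna elephants, consistent with a larger long-term effective population size. Allelic bias is likely to be small and, if anything, to make that estimate conservative. The exact ratio remains approximate and does not indicate present census numbers.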